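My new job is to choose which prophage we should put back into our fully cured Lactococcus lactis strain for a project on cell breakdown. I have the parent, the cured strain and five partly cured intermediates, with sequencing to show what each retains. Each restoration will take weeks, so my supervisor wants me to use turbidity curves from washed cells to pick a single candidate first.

Most people would begin by ranking all seven strains in Triton X-100 at 30 °C. That gives quick curves, but detergent can flatten membrane-dependent differences, leaving me to choose from noise. Plain buffer at that temperature may barely produce lysis.

I must first find where the parent and fully cured strain separate. I will wash three independent exponential cultures of each into 50 mM potassium phosphate, pH 7.0, at OD600 0.7, then test 30 °C and 37 °C with and without 0.05% Triton. The detergent-free 37 °C wells matter most, since warming encourages lysis without dissolving membranes. I will read every 15 minutes and calculate percentage lysis as 100 × (1 − OD/initial OD), after blank subtraction.

If a gap exceeds culture variation and returns on another day, I will screen the intermediates in that condition. My candidate is the prophage whose absence tracks with cured-like behavior, whether faster or slower. Restoration will then test whether a stray mutation was responsible. Support for warm buffer is limited to one lineage, so I will let our own curves decide.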